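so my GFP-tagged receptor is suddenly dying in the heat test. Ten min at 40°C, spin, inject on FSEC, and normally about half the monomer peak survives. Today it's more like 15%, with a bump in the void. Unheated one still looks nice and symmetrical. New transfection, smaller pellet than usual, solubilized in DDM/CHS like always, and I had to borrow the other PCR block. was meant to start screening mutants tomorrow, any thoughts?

My bet is the borrowed block. You're at the melting midpoint, so a few degrees or a different lid setting could do this. Today, heat aliquots of the same lysate in both blocks (or use a checked 40°C water bath), alongside an older prep if available.

1. If only the borrowed block gives 15%, switch back or find its midpoint, matching tubes, volume and lid setting.
2. If only the new lysate fails in both, suspect the smaller pellet, since more detergent per cell strips stabilising lipid. Resolubilise at your usual pellet-to-buffer ratio.
3. If that doesn't help, make fresh DDM/CHS and buffer, including any ligand, then retransfect if needed.

Start screening once wild type is back near 50%, and include it in every run, with one block and matched pellet sizes.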